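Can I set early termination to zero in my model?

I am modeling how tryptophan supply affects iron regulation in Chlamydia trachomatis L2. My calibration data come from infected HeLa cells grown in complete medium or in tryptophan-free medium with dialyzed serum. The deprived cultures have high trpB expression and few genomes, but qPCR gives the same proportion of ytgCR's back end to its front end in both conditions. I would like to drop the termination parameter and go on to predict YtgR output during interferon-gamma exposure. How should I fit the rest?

Data like yours can arise when a shortage lifts repression but leaves enough charged tRNA for translation, perhaps because the host still supplies tryptophan. That explanation is inferred. In practice, withdrawal can raise trpRBA about 100-fold and cause persistence without the downstream transcript loss, or polarity, that interferon-gamma produces in ytgCR. Dropping the parameter could erase the very response you want to predict.

Collect new calibration data first:

1. Compare complete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with 120 µM indolmycin, from 8 to 28 hours after infection.
2. Add an interferon-gamma arm, titrating from 0.5 ng/mL in HEp-2 cells.
3. Calculate 2^(Ct5′ − Ct3′) from amplicons flanking the tryptophan codons, with primer efficiencies of 95–105%.
4. Require ytgD:ytgA to fall below its complete-medium value before trusting any zero. Keep the indolmycin arm regardless, since polarity across the operon does not guarantee it within ytgCR.

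Fit each treatment separately. Call the parameter "downstream loss," because these ratios cannot distinguish termination from decay.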